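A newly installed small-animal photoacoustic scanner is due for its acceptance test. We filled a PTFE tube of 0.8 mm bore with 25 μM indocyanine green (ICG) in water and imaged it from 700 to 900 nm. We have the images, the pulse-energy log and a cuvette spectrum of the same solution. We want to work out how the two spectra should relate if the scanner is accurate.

First rescan with identical, similarly lit tubes of water and absorbance-matched copper and nickel sulfate beside the dye, and inspect the cross-sections. The reason follows from how the signal arises.

The background-subtracted mean over a whole tube, wall included, is S(λ) = G(λ)[a(λ) + w(λ)]. Here G is the instrument response, a is absorption in solution and w is absorption at the wall.

Aqueous ICG adsorbs to PTFE and apparently aggregates, making w substantial. Expect a ring, more nearly equal bands and a peak about 20 nm redder than in the cuvette. Pulse-energy correction acts only on G.

For the stable sulfates, w is negligible, so they should form filled discs. If they also form rings, suspect bandwidth or reconstruction. With A denoting cuvette absorbance, G is proportional to S_copper/A_copper, giving

P(λ) = S(λ) × A_copper(λ) / S_copper(λ) ∝ a(λ) + w(λ).

Copper now matches automatically, so judge the scanner by nickel. If nickel matches its cuvette shape and ICG does not, investigate the dye and tube. The shift's size rests on limited evidence, so never apply it as a fixed correction.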